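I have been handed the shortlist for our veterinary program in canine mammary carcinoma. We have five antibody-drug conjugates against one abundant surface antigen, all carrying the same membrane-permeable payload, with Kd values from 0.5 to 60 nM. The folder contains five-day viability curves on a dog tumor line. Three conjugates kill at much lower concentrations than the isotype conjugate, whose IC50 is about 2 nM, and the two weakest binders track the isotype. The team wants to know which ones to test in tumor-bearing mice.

I will advance every well-made conjugate that internalizes and still binds cells specifically, even if its killing matches the isotype. That means requesting uptake data and binding titrations extending well above each Kd.

The viability curves cannot clear or condemn the weakest binder. Ignoring avidity, occupancy at the isotype IC50 is C/(C + Kd), or 2/62, about 3%. Background uptake kills the cells before it engages much antigen. Yet it could be best in a tumor, where tight binders tend to stick near vessels and clear faster through their target.

I will compare the conjugates and isotype in xenografts at equimolar doses and matched drug loading, stepping down threefold until they separate, since high doses hide differences. I need six to seven weeks to see regrowth, tumor IgG staining at 24–72 hours, and at least three weeks of blood levels. Durable low-dose control and tolerability will decide.

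The evidence for moderate binders is narrow and may not transfer to our canine target, so I want both ends of the affinity range tested.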